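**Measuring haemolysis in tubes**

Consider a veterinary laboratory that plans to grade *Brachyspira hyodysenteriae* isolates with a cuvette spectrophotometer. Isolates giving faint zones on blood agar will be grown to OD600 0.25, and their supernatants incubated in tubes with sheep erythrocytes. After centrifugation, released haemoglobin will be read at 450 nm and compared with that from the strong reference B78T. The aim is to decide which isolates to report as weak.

A single harvest cannot settle this grade. In this species, an isolate that is weak both on agar and at OD600 0.25 can equal B78T once the cultures reach 0.55, and reading the thinner culture's supernatant on another instrument will not reveal this.

For a tube assay, begin with the same two densities. Prepare a second set from cultures at OD600 0.55 ± 0.05, including equally dense B78T and a known weak strain, and check that these two read clearly apart. Give priority to isolates outside the European weak subclade. Report plain weakness only when both sets show it.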